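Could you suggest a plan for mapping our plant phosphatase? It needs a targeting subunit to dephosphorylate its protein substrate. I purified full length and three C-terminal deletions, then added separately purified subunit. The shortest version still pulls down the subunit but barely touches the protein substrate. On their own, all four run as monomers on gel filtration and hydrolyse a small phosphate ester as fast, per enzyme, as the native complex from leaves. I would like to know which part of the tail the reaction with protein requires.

Rates like yours arise from two things: how much of the enzyme is in working order, and how well the partner directs that enzyme to its substrate. A deletion can affect either.

The first becomes a trap when an enzyme needs its partner to cover an aggregation-prone surface from the moment it is made. A truncation produced alone may then be inactive, even though it still binds, and it must be co-expressed with the partner for a fair test. Your deletions, however, are monomeric and turn over the small ester at the native rate. They have reached a working fold unaided, so carry on with mixing.

1. Measure each enzyme and the targeting subunit on a calibrated gel, so that you compare equal molar amounts.
2. Hold the enzyme concentration fixed and add increasing subunit until the rate on protein substrate stops rising. Do this for every construct, because a positive pull-down does not establish saturation in a dilute assay.
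3. Run each enzyme without subunit, the subunit alone, and a catalytically dead enzyme with subunit. These reveal basal and contaminating activity.
4. Record initial rates at saturating subunit, subtract background, and divide each rate per enzyme by the full-length value. Repeat with independent preparations.
5. Vary the protein substrate for each construct with measurable activity. Fit the Michaelis constant and turnover number, or report only catalytic efficiency if you cannot approach saturation.

If extra subunit restores the shortest construct, its deletion mainly weakens partner binding. If the rate stays low at saturation, the segment between its endpoint and that of the shortest active construct is needed for efficient action on the protein substrate in vitro. The ester result already shows that the basic chemistry survives without that segment, so substrate recognition or positioning is the likely role.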